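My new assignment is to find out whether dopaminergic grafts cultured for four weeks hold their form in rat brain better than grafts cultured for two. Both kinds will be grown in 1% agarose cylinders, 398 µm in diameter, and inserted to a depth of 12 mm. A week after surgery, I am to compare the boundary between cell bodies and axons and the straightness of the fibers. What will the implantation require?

Most people would pick the slimmest open needle that fits and take great care over release. I cannot count on that. Agarose grafts implanted in rats that way occasionally end up with the cell cluster compacted and the fibers rippled. Only a small body of descriptive histology supports this, but those are exactly the features I am scoring. Because the distortion appears immediately, even in grafts that no blade has touched, one or two bad deliveries could pass for an effect of culture age.

So the tip should go down closed. In the limited histology available, which does not compare the techniques directly, grafts delivered from a sheathed needle have clear zones and no visible compaction.

The bench preparation comes first. I take 2 cm of Isoplast 2510 tubing, with inner and outer diameters of 559 and 686 µm, and fuse one end in an electric bag sealer. I cut the fused part back to 0.5 mm, then make three cuts in it along the direction of the tube, which vent it and let it split.

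Next, the graft goes into the needle, whose diameters are 420 and 534 µm. The sheath goes over that, and the needle goes onto the stereotactically mounted syringe. I open the dura and lower to 12 mm. I lock the needle, grip the sheath with forceps, and lift until the seal gives. Last, I set a stationary arm to hold the plunger and bring the needle and sheath out.

Should compression still turn up, I will image spare grafts before loading and after release into medium, with no brain involved. New compression there would mean that loading or release needs correcting, since I would not expect a sheath to help with either. Both age groups will get the same sheathed delivery, starting with the first animal.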